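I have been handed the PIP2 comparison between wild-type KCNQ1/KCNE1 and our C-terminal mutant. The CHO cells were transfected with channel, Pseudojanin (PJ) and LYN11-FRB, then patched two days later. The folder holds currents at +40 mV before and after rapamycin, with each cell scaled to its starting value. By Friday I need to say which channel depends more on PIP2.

Those starting values worry me. PJ is active before recruitment, and with its anchor it can nearly eliminate this current. The more sensitive channel might have little left to lose and look resistant.

I need unscaled currents from four groups per channel: channel only, dead PJ plus anchor, PJ plus anchor, and PJ alone. I'll choose 10–25 cells per group by fluorescence, keep those with tiny currents, and record two minutes after break-in without rapamycin.

After dividing end-of-pulse and peak tail currents by capacitance, I'll calculate at each voltage:

Basal inhibition = 1 − (mean test density / mean dead-control density).

Channel-only cells will show whether dead PJ is neutral, and PJ alone will show how much the anchor adds. If baselines match, I can compare after/before ratios with time-matched dead controls. Otherwise, I'll report the loss first, because the ratios describe only surviving current. Surface and total protein measurements would then distinguish silent channels from missing ones.

Labs have had mixed results with this, so Friday's answer depends on checking our own cells.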